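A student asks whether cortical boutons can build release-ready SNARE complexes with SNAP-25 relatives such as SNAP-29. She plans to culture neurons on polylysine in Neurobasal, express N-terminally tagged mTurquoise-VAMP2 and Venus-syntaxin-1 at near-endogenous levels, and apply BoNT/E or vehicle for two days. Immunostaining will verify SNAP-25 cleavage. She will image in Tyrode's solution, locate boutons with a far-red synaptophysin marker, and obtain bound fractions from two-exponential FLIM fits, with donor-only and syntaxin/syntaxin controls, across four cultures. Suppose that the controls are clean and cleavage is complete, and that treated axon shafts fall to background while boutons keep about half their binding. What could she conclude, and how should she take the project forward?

The interpretation turns on what can hold these two fluorophores together. Tags at the N-termini report proximity at the end where SNARE assembly begins. They do not show that the bundle has zippered towards the membrane, or identify its other members.

Some simple explanations are unlikely. Complete cleavage argues against a surviving pool of intact SNAP-25. Clean controls and near-endogenous expression weigh against donor lifetime artefacts and crowding, while the fall to background in shafts shows that the assay can register a loss of binding.

However, cleavage does not remove SNAP-25. BoNT/E cuts off only the last 26 residues, leaving a membrane-anchored fragment with its first SNARE helix and much of its second. That fragment could support an N-terminally assembled complex with syntaxin and VAMP2 that gives FRET but cannot drive fusion. Munc18-1, assisted by Munc13, can also hold syntaxin and VAMP2 together in a template complex before any SNAP-25 family member joins.

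The shaft result does not exclude either possibility. Boutons concentrate docked vesicles and priming proteins, which could stabilise partial assemblies that fall apart elsewhere. Substitution by SNAP-29 could produce the same pattern, but so could these stalled intermediates. Nor does half the binding imply half the release capacity.

She can conclude that boutons retain syntaxin and VAMP2 proximity that does not require intact SNAP-25. I am confident that calling this release-ready complexes built with a relative would risk overinterpretation. I would add two experiments. First, she should measure evoked and sucrose-triggered release in treated cultures to see whether a fusion-competent pool remains. Second, she should deplete SNAP-29 under toxin treatment, with rescue, and measure both FRET and release. Losing and restoring both would support substitution. Persistent FRET with negligible release would favour stalled intermediates, whereas release that survives depletion would leave other relatives as candidates.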